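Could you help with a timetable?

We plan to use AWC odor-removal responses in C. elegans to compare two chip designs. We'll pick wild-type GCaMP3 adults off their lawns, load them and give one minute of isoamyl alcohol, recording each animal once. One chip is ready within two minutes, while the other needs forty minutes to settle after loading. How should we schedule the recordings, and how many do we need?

**Reply**

Adaptation to repeated pulses would be most people's worry, but you record each worm only once.

What I notice is that your groups reach the same stimulus by different routes, and physiology doesn't reset when recording starts. Heart fibroblasts show this: after days at low density they give weaker calcium signals to angiotensin II, though why is unknown.

Your fast chip tests worms that have just eaten, and your slow chip tests hungry ones. Freshly fed adults can lack the removal response altogether, so you could reject a good chip for being quick. The effect is unexplained and reports conflict, so check it before booking sessions.

In the fast chip, test separate animals after 0, 15, 30, 60 and 120 minutes on food-free agar. Choose the shortest reliable interval that also accommodates the slow chip. Then stagger transfers so that plate time plus chip time is equal for every worm. Alternate designs, record at least ten animals in each, and include buffer-only switches.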